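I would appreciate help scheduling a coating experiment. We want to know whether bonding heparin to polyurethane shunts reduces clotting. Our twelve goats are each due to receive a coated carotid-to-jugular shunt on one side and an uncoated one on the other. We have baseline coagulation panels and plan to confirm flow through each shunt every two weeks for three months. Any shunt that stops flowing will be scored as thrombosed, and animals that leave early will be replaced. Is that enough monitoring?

A quick tally would mislabel tissue overgrowth as clotting and overstate patency by dropping goats lost to stenosis. More seriously, it could score an endangered goat as doing well. Both jugular outflows can narrow within about a month, causing brain edema while the shunts still flow. Do not assume heparin prevents this.

1. Implant one shunt per goat and spare the other jugular. Randomize coating and side. Six per group tests feasibility, so a firm comparison needs more.
2. Image the shunt and both veins weekly. If both veins narrow, call your veterinarian promptly and check more often. Head swelling, dullness, head pressing, ataxia, blindness or seizures need emergency care.
3. Section the venous junction and outflow vein before scoring thrombosis, and examine the brain after early deaths.
4. Keep every implanted shunt in the denominator.

Support for this precaution is limited, and not every laboratory sees the problem. If you must pair, check it in a small cohort followed beyond four weeks under neurological humane endpoints, provisionally allowing for losing a third.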